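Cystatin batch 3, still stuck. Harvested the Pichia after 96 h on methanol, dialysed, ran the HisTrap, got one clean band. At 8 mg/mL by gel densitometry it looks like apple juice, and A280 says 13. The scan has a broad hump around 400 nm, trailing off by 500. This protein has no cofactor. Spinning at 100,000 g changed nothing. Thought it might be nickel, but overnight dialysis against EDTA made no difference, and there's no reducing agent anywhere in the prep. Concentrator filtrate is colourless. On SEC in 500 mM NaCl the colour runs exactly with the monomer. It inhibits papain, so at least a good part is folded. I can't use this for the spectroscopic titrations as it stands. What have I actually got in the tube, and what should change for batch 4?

My best bet is cystatin carrying tightly bound pigment from the culture, a common problem after long methanol inductions. These pigments come from the cells and, in BMMY, the yeast extract and peptone. They also absorb at 280 nm, so 8 mg/mL is probably nearer the truth, although densitometry depends on the standard.

The main change is a column wash with the zwitterionic detergent LDAO (lauryldimethylamine N-oxide), which probably loosens hydrophobic and polar contacts that survive salt. Triton X-100 is no substitute. It may not suit every protein, so first repurify a little of batch 3, free of EDTA and imidazole, with and without LDAO. Compare the 400 nm hump, recovery and papain inhibition, then treat the rest if it works.

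For batch 4:

1. Grow the biomass, wash the cells and induce in buffered minimal methanol medium at pH 6, with filter-sterilised YNB and biotin.
2. Induce at 20 to 25 °C with 0.5% methanol daily and harvest at about 48 h. Accept some lost yield for less pigment exposure.
3. Clarify, buffer exchange and load promptly. Using 20 mM Tris, 150 mM NaCl at pH 8, wash the HisTrap with 20 column volumes containing 20 mM imidazole, 20 containing 1% LDAO, then 30 of buffer alone to clear the detergent. Elute with 300 mM imidazole.
4. If colour remains, test a 10 to 20% isopropanol wash, or polish by cation exchange about one pH unit below the pI, stability permitting, since much of the pigment is anionic. Pool by the lowest A400/A280, because dilute fractions look deceptively colourless.

If LDAO fails, incubate an aliquot in 6 M guanidine for an hour, spin it through a 3 kDa filter, wash with more guanidine and scan both fractions. Colour in the filtrate means noncovalent binding. Retained colour means an adduct or polymeric pigment, which reversed-phase LC-MS with detection at 400 nm can help distinguish.

If guanidine releases the colour, you may rescue batch 3 by washing it on nickel resin in guanidine, refolding and repeating SEC, as cystatins can form domain-swapped dimers. Otherwise, try a little on C4 reversed phase, and stop if the colour still follows. Measure active concentration against papain standardised with E-64 before your titrations.

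If batch 4 is still yellow, switch to expression on glucose with the GAP promoter, or to the E. coli periplasm, where many cystatins fold well.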